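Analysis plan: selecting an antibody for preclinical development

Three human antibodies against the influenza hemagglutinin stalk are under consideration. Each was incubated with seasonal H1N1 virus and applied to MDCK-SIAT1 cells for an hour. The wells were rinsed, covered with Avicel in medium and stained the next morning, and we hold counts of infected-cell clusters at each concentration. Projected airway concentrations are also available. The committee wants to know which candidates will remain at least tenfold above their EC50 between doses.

The natural first step would be to divide each projected trough concentration by the EC50 from the existing plates. We will not base the decision on those values, because antibody was absent while the clusters formed. A cluster requires spread as well as entry, and a stalk antibody can owe most of its potency to acting after entry. Rinsing it away can inflate the EC50 roughly tenfold, enough to erase the entire required margin.

We will obtain new EC50s as follows.

1. Each candidate will be tested in triplicate under three schedules: continuous exposure, overlay only, and preincubation and adsorption followed by washout.
2. Eight threefold dilutions will be centered on the expected continuous-exposure EC50, with the washout series extended to about 100 times that value.
3. Virus will adsorb to confluent cells in 24-well plates for one hour at 37°C, at a dose giving 30 to 60 foci per untreated well.
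4. The inoculum will be replaced with 0.5% Avicel. In the first two schedules, this overlay will contain antibody at the full final concentration. This is the essential change.
5. After 16 to 20 hours, we will stain for nucleoprotein and count only clusters of five or more infected cells.
6. Percent inhibition, 100 × (1 − treated foci / untreated foci), will be fitted against log concentration.
7. Each EC50 will be divided by its continuous-exposure counterpart. A large washout ratio will show that potency depends on antibody being present during replication. An overlay-only ratio near one, within replicate variation, will allow later runs to omit preincubation.

Candidates will meet the criterion if the projected trough divided by the continuous-exposure EC50 is at least ten. Timing and focus definition will accompany every margin reported. Evidence for the timing effect is limited to one antibody in one cell line, so we will measure it for each candidate and apply no blanket correction.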